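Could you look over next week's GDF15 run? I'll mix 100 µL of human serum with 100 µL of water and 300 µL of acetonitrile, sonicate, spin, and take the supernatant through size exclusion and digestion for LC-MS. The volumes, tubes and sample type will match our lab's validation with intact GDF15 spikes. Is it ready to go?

Whenever a protocol discards a precipitate, I ask whether the analyte could be carried off in it, leaving the results too low. With small serum proteins, that happens when they become insoluble before the abundant ones have cleared. Diluting in PBS or phosphate produces just that overlap, because added salt lowers the acetonitrile percentage that they tolerate.

Your diluent is water, however, and 300 µL in a total of 500 µL is 60%. Those are the conditions under which albumin precipitates and GDF15 stays dissolved. Serum's own salt is already accounted for, since your validation used the same dilution. Run the batch as you have described it.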